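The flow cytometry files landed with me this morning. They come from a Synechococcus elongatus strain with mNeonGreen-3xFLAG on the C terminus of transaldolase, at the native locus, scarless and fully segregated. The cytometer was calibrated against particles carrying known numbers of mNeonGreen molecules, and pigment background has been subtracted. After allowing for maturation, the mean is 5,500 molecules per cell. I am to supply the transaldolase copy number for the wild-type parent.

The cytometer saw only tagged cells, and in this organism this tag tends to roughly halve a protein's abundance, even for core enzymes. No calibration recovers molecules that are absent. I need wild-type copies = tagged copies / r, where r is the tagged-to-wild-type abundance ratio. Taking r ≈ 0.5, I will report about 11,000.

That default rests on thin evidence, and this enzyme might lose nothing. If precision matters, I will measure r by mass spectrometry of matched tagged and wild-type lysates, using shared native peptides normalized to the bulk proteome.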